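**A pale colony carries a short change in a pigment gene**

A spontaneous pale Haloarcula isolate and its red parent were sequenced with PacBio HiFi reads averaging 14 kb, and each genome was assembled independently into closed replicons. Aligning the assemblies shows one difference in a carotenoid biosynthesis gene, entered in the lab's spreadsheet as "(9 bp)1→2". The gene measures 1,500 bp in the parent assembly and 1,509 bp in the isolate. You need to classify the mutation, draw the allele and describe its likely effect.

Record the change as a 9 bp tandem duplication and count it as one small indel.

The same notation can mislead when it comes from short-read analysis of a genome with active insertion sequences. There, breseq may show only the target-site duplication made by an element and leave out the element itself. Here, the assemblies were built from reads far longer than the gene, and the whole allele is just nine bases longer than its parent. There is no room for an element between the copies, so no extra PCR or junction search is needed.

Finish the annotation in the ordinary way.

1. Note the replicon, the coordinates and the duplicated interval. A tandem duplication can be placed at several equivalent positions, so follow the alignment convention used for your other variants.
2. Translate both alleles. Nine added bases preserve the reading frame and add three residues, provided that the new junction does not create a stop codon.
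3. Locate the change in the protein. Extra residues in a conserved motif or a tightly packed region are more likely to matter than extra residues in a variable loop.
4. Draw the parent with one 9 bp box and the isolate with two boxes directly adjacent. Label the genes 1,500 bp and 1,509 bp.
5. Review any differences elsewhere in the assemblies for other explanations of the colour.
6. If you want to claim that this allele causes the pale colonies, supply the parental gene and see whether the red pigment returns, using an empty vector as the control.

If the translation shows no new stop, describe the allele as an in-frame tandem duplication predicted to add three amino acids. Its structure is settled, while its effect on pigment remains a hypothesis until tested.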